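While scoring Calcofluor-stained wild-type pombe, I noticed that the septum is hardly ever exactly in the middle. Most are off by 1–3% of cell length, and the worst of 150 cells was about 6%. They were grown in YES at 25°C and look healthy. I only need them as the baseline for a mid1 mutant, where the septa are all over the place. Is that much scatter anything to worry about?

No, that is normal scatter for wild-type pombe. The septum forms over the nucleus, which is only approximately centered, so offsets of 1–3% with an occasional 6% are what you should expect. On a 14 µm cell, 1–3% is just 0.14–0.4 µm, and some of that is measurement error.

Your 150 cells make a good baseline. Grow and stain the mid1 mutant the same way, and plot offset as a percentage of cell length for both strains. If you want a simple cutoff for misplaced septa, 10% from the midpoint sits comfortably outside your wild-type range.

Score tilted and multiple septa as separate categories, since a mid1 septum can cross the middle and still be clearly abnormal.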